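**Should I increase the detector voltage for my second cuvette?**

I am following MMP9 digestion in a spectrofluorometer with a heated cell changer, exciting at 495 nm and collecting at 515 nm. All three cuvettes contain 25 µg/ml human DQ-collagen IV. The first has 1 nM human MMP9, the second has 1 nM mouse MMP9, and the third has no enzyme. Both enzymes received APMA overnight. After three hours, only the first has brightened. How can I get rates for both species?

**Best answer:** Change the substrate first, because your human cuvette shows that the optics work. Those traces are expected even with two healthy enzymes, since 1 nM mouse MMP9 reportedly produces no measurable signal from human collagen IV.

Refill the cuvettes with 20 µM of a sensitive quenched MMP peptide, and select its wavelengths. Begin near 0.06 nM human and 0.15 nM mouse enzyme, check that rates scale with dilution, and divide blank-subtracted slopes by enzyme concentration. The collagen finding has little documentation, so this run also checks whether your mouse preparation really is active.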